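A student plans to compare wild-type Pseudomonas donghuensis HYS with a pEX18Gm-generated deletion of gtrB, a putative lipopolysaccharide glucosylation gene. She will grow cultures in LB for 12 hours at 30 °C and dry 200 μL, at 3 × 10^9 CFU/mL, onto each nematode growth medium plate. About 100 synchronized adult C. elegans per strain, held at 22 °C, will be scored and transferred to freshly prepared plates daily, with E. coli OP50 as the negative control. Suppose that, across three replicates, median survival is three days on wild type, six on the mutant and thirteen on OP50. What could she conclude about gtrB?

She could conclude that gtrB is needed for full virulence of HYS towards C. elegans in this assay, although substantial killing occurs without it. Deletion doubles median survival from three days to six, yet worms on the mutant still die well before the thirteen days seen on OP50.

Could the mutant simply grow less well and so deliver a smaller dose? That would require the worms to encounter substantially fewer bacteria. Here, both strains are applied at the same viable density, giving 6 × 10^8 CFU per plate, and the worms move to fresh plates every day. They therefore feed on an abundant lawn that does not have to grow up first, and a modest growth difference is unlikely to double their survival. Daily transfer also keeps progeny from being confused with the original adults.

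A three-day shift is readily resolved by daily scoring of about 100 worms per strain across three replicates. She should present the survival curves, compare them with a log-rank test stratified by replicate, and describe the mutant as partially attenuated. Restoring gtrB would be the usual confirmation of the gene assignment. The result is consistent with a role for lipopolysaccharide glucosylation in virulence, though that biochemical function remains a prediction, since the assay measures only survival.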